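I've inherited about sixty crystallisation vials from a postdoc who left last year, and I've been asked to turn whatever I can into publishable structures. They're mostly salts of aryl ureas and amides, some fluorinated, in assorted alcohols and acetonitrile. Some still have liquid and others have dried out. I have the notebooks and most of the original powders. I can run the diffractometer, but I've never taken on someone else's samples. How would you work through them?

I'd triage all sixty under a polarising microscope before collecting anything. Tighten the caps, photograph each vial and match it to the notebooks, then check the group's files and the CSD for structures already done.

Start with wet vials holding crystals that extinguish sharply. Transfer those straight from liquor to oil and cool to 100 K, since solvates can deteriorate quickly. Keep the liquors. Try clear, dry crystals next. Run quick unit cells, and collect on new ones that diffract to about 0.84 Å or better.

Treat labels as provisional, because a year in solution can produce hydrates or decomposition products. Even aryl CF₃ para to NH can occasionally become COOH in basic salts in wet alcohol. Before modelling disorder there, check the difference map for a planar carboxyl, and the liquor and crystals by mass spectrometry for a 24 Da loss.

For worthwhile failures, check the powder by NMR and regrow from 5 to 10 mg, saving the old solid as seeds. Contact the postdoc early about unpublished data and authorship.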